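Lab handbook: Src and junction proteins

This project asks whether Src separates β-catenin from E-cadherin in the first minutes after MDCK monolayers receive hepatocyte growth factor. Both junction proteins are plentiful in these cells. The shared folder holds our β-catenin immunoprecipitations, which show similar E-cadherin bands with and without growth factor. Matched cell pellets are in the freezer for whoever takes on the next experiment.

1. **Pull down total Src.** This choice matters most. Precipitating β-catenin averages over its entire pool, so halving E-cadherin in a Src-bound hundredth would shift the signal by just 0.5%.
2. **Pilot the buffer with milligrams of lysate and phosphatase inhibitors.** Recovery will be low, and fleeting interactions may yield nothing.
3. **Include IgG and input lanes.** Background or changing expression can distort faint bands.
4. **Probe for Src, β-catenin and E-cadherin, then compare ratios.** Falling E-cadherin/β-catenin with constant β-catenin/Src signals changed composition. Parallel loss of both junction proteins means Src binds fewer complexes.
5. **Repeat with a Src inhibitor and with β-catenin knockout cells.** These test whether catalysis is required and whether E-cadherin arrives through β-catenin.
6. **Keep a β-catenin pulldown alongside.** It reveals whether altered complexes accumulate throughout the cell.
7. **Word conclusions cautiously.** Src might favor already unpaired β-catenin, and the ratio says nothing about adhesion strength. The procedure is extrapolated from limited Akt evidence, so the controls above are essential.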